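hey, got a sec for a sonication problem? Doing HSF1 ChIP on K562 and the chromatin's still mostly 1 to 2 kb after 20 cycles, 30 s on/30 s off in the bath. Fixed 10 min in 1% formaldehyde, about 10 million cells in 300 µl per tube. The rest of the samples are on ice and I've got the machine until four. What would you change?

My bet is the samples are too concentrated for the bath. Keep the rest on ice and test one:

1. Dilute to about 3 million cells per 300 µl, in the recommended tubes, avoiding low-bind ones.
2. If your buffer has little SDS, bring one aliquot to 0.5 to 1%. Dilute to 0.1% before the IP, and redissolve any SDS that precipitates on ice.
3. Check for high power, the correct water level and a 4°C bath without floating ice.
4. Sample after 5, 10 and 15 more cycles, aiming for 200 to 500 bp.

Reverse crosslinks before the gel, since crosslinked chromatin runs misleadingly large. An hour at 65°C with proteinase K and 200 mM NaCl, plus RNase and cleanup, gives a rough check.

If time runs short, freeze the rest at −80°C, since blind oversonication can cost HSF1 signal.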